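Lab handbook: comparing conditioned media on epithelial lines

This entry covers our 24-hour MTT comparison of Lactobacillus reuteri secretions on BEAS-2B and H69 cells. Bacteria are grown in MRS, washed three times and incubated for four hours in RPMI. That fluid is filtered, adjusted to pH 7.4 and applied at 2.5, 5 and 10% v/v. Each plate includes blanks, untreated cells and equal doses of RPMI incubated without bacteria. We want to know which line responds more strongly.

The secretions are collected in RPMI after washing, so essentially no MRS reaches the cells. When MRS is carried over, about 3% can halve the BEAS-2B signal, forcing doses far below those H69 tolerates. That does not apply here, so proceed normally.

1. Keep all three doses, since the vehicle is ordinary cell medium.
2. Subtract the blanks to remove background absorbance.
3. Divide each reading by its matching RPMI control to account for diluting the growth medium.
4. Compare the lines dose by dose across independent preparations, because batches vary.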